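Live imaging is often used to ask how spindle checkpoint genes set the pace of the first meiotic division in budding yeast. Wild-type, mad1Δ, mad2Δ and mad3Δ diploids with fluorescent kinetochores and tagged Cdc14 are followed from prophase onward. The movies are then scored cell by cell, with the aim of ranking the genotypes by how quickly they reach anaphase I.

The usual approach times each cell up to nucleolar Cdc14 release, but that event marks different stages in different genotypes.

**1. Which strains would be ranked unfairly?**

The mad1Δ and mad2Δ strains could look too fast, because they frequently release Cdc14 before their kinetochores have even formed two metaphase clusters. Wild type and mad3Δ keep the expected order. To see this, subtract splitting time from release time in every cell. Negative values identify reversals, and those cells belong in the analysis.

**2. How can anaphase I be scored comparably?**

Image Rec8-GFP with red kinetochores in all four backgrounds. Call onset when most of the cohesin signal begins a sudden, lasting fall, and confirm that poleward separation accompanies it. Some Rec8 stays around centromeres until meiosis II, so complete disappearance comes too late.

**3. Is one duration per cell then enough?**

No, because mad1Δ and mad2Δ cells reach metaphase slowly and then leave it quickly. Alongside the total, give the time from kinetochore reclustering at prophase exit to splitting, and the time from splitting to Rec8 loss.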